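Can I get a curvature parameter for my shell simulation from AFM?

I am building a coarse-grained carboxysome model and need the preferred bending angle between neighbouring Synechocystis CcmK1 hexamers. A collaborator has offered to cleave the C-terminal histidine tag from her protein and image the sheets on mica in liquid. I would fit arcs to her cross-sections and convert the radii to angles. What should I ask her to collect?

Ask her to keep some protein tagged, and don't set a native angle from mica alone. Cleaved CcmK1 gives flat sheets there, which would put your angle near zero. With a cationic C-terminal tag, it gives dishes about 30 nm across with rims 1–2 nm high. Your parameter would thus depend on sample preparation.

Which geometry is native isn't established. The tag helps hold the protein on mica and may leave a curved sheet free to bend, whereas direct adhesion would flatten it. It could also help bend a sheet that is naturally flat.

I would request the following.

1. Start with 50–100 ng of tagged protein in 2 μL of 10 mM MES, 300 mM NaCl, pH 6.5, with no magnesium. Let it adsorb for 15–30 minutes. Cleaved protein won't assemble this way, as it needs magnesium and around eight times more material.
2. Skip glutaraldehyde, which reduces coverage. Extract each profile from one scan, since patches change from scan to scan. Don't expect resolved hexamers in the dishes.
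3. In that same buffer, image both forms at 60 and 500 ng, each with and without 5 mM magnesium chloride. Otherwise tag, load and magnesium all vary at once.
4. Compare conditions where both assemble. If only tagged sheets curve, the tag affects shape and both belong in your report. If magnesium or load flattens tagged sheets, report a condition-dependent shape, even if the two forms then agree. If shape never varies, either will do for describing the layer on mica.

That comparison cannot explain a difference or identify the native form. Your model depends on native curvature, so arrange first to examine untagged assemblies away from mica, for example by cryo-EM. Base the angle on those, and label any AFM-derived values as specific to their preparation.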